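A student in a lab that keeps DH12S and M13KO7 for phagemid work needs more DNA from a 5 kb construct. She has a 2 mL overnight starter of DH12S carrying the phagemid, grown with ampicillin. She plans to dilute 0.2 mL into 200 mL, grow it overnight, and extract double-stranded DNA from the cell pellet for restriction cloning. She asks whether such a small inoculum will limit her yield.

Starting cell numbers matter when DH12S is infected with M13KO7 to secrete single-stranded DNA. That yield tracks the cells initially infected, so one infects the final volume near OD600 0.6 and avoids dilution. Reports of that effect are mixed, and anyone making ssDNA should compare diluted and undiluted cultures on a gel.

This student, however, is collecting double-stranded DNA from cells, with no infection step. Her phagemid replicates from its plasmid origin and passes to daughter cells under selection. Its yield is therefore the product of cells at harvest, copies per cell, mass per copy, and the fraction recovered.

The inoculum enters only through the first term. After g doublings, N₀ cells become N₀ × 2^g, until the medium limits growth. A thousandfold dilution takes log₂(1000), or about ten, doublings to regain its density, which fits easily into one night. A larger inoculum would simply reach that limit sooner.

She should proceed as planned, shaking with ampicillin at 37 °C for 12–16 hours, then perform an ordinary plasmid preparation and confirm it with a diagnostic digest.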